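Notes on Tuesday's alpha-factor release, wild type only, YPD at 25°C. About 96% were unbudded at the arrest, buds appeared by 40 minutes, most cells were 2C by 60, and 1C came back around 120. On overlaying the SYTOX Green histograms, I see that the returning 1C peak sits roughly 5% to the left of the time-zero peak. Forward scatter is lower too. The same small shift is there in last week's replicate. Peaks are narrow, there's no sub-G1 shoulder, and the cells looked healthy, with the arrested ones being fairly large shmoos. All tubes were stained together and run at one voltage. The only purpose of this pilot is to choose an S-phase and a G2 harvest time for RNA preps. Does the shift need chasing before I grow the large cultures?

No, the shift doesn't need chasing, and I can grow the large cultures. Arrested shmoos keep growing, so they carry more mitochondrial DNA and background fluorescence than the smaller G1 cells produced by division. That fits a reproducible 5% drop with lower forward scatter, narrow peaks and no sub-G1 material.

For S phase, I'll take the sample with the most cells between 1C and 2C, probably around 40 minutes, as buds emerge. For G2, I'll aim for about 70 minutes, when replication should be finished. Since 2C also includes anaphase cells, I'll check leftover stained samples from 60 to 90 minutes under the microscope and choose the one with mostly large buds and a single undivided nucleus. That harvest is best labelled G2/M.

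Large cultures take longer to wash, so I'll match the pilot's density, release into YPD already at 25°C, and use bud emergence to adjust the timing. S phase is short enough that it's worth collecting 10 minutes either side too. I'll filter or spin quickly, freeze the cells in liquid nitrogen, and fix a little of each harvest for flow, then extract RNA from the best-timed pellets.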